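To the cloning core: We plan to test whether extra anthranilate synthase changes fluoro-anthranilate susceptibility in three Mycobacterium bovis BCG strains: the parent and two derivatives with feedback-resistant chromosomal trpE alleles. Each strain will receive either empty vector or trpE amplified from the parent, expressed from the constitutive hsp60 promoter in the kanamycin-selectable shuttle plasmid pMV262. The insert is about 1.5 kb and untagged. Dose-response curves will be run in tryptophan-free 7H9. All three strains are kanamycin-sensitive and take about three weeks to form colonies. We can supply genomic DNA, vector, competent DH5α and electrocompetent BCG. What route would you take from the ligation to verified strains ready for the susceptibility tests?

The ligation will contain the plasmid you want along with empty vector and unjoined pieces. Put directly into BCG, it would transform poorly and take three weeks to reveal its mistakes. DH5α sorts those products in days, provided the construct is tolerated there.

The hsp60 promoter can be active in E. coli, so some TrpE may be made. It could draw on chorismate, but it is a soluble enzyme, your insert is the feedback-sensitive version, and rich medium supplies tryptophan and the other aromatic amino acids. I would expect little selection for broken inserts, and see no reason for a special host or an inducible promoter.

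After electroporation into BCG, the plasmid could recombine with chromosomal trpE and overwrite a resistant allele. However, it replicates independently, so kanamycin does not select for that rare event. Mixing of wild-type and resistant enzyme in the derivatives may affect the outcome, but that belongs to the biology you are testing.

On the plates, an occasional colony may be spontaneously kanamycin-resistant, and during outgrowth a strongly expressed hsp60 cassette can suffer deletions while the marker survives. Either would make extra TrpE look ineffective. A PCR within trpE would miss both, because every strain already has the gene, so the primers must sit in the vector.

I would therefore take the ordinary route. Transform DH5α, select on kanamycin, and sequence a whole plasmid with the correct insert. Electroporate that preparation and empty vector into all three strains, recover overnight, and plate on supplemented 7H10 with about 25 µg/mL kanamycin. Grow three colonies from each of the six combinations and freeze them early. Before the curves, make two checks: amplify and sequence across the promoter and insert from each culture, and confirm by RT-qPCR in tryptophan-free 7H9 that trpE RNA exceeds the matching vector control. Allow about eight weeks. I am confident this will give the intended strains, though less sure that more transcript will raise enzyme activity enough to shift susceptibility.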